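Dear student,

A hurried reader, seeing a shortened peptide stimulate T cells poorly, might decide that its binding core was a poor one. Yet the same core can work well with four native residues ahead of it instead of two. Those outlying residues possibly secure it to the molecule that displays it.

Likewise, a mutant of the cancer protein EWS/FLI can barely activate a reporter through an isolated DNA repeat, yet perform fully on the natural promoter, where other factors possibly assist. Both suffer from being judged out of context, which brings me to your project.

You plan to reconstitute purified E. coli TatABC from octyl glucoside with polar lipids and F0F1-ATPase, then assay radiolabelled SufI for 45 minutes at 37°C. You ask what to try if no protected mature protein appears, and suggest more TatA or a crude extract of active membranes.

Your three subunits are also out of context, with the inner membrane corresponding to the lost flank or promoter. Expect almost no transport, even from perfectly good proteins.

Going cruder sounds like the cure, but here the analogy misleads. The missing helper, the glycolipid MPIase, must be added even to extracts of active membranes, probably because it is poorly recovered, and extra TatA will not replace it. Keep your detergent and obtain purified MPIase. Fuse in liposomes carrying it and dioleoylglycerol, so that each ends at about 5% of phospholipid. Then look for protease-protected SufI at precursor size, because these vesicles may not remove the signal.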